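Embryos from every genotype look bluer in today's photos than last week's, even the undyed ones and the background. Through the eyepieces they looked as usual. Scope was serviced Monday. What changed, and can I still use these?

The camera's white balance has almost certainly changed, probably reset during the service. A blue cast on the background and undyed embryos, with a normal view through the eyepieces, points to the imaging rather than your samples. A changed lamp or daylight filter could also contribute, because eyes adapt to a colour shift that a camera records.

To fix it and check:

1. Compare the acquisition settings or metadata from the two sessions, and ask the engineer whether the lamp, filters or software were touched.
2. Let the lamp warm up and set your usual brightness. Halogen light gets bluer as you turn it up, so keep that setting fixed.
3. Set the white balance on an empty area of the slide, or on a white card if you use reflected light. Turn off automatic white balance, exposure and gain, keep the background just below saturation, and save the preset.
4. Photograph an undyed embryo. If it looks like last week's, you're done. If not, check the camera's colour profile and the filters in the light path.

You can still use today's photos for morphology, and for clear stained versus unstained calls against controls from the same session. Don't compare blue intensity with last week's as they stand, and be wary of faint staining, which the cast can mimic.

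To correct them, work on copies and scale the red, green and blue channels so that the empty background is neutral, applying the same correction to every whole image from that session. Use raw files if you have them, and mention the adjustment in your methods. Correction won't rescue a saturated blue channel, so check the histogram. If it is clipped, or you need measurements across weeks, retake the photos, using freshly stained embryos if these have been sitting in liquid, since dye can leach or spread.

From now on, a blank field and an undyed embryo at the start of each session will make any drift easy to spot and correct.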